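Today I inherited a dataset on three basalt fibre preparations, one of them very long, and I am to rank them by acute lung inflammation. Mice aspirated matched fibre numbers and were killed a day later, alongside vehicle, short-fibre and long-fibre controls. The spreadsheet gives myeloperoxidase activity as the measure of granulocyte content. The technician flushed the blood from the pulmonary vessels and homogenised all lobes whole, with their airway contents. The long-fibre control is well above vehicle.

Long mineral fibres make me ask how the granulocytes were collected. A ranking can go wrong when it depends on washing cells out through the airways, because congested, thickened regions may give up few of them. In that case I would want sections from unlavaged lungs before believing a modest count.

Here the entire lung went into the homogeniser. Granulocytes contributed to the sample whether they lay free in an alveolus, inside an aggregate or within the interstitium. Nothing had to wash out, and using every lobe also covers patchy lesions. I have no reason to request extra animals to look for cells that a wash left behind.

I will do the ordinary analysis. After confirming that the readings fall within the assay's linear range, I will calculate activity per whole lung, compare the groups with vehicle and with one another, and rank the preparations with confidence intervals. Any that cannot be distinguished will share a place. My summary will say that the order describes granulocyte accumulation at one day.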